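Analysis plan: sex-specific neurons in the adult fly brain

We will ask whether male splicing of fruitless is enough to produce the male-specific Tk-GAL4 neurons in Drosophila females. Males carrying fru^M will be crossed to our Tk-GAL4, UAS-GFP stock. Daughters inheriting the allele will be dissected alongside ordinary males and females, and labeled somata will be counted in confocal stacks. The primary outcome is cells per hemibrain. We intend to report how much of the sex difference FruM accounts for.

The daughters of this cross have a wild-type allele opposite fru^M, and in that combination these neurons are incompletely specified. Over the fru^4-40 deficiency, the same single copy gives male cell number and gross morphology. The cross as drafted would therefore understate what FruM can do. The mechanism is unresolved, but the number of FruM-producing copies cannot explain it, since both females have one. We amend the plan as follows.

1. We will build fru^4-40 into the reporter stock before crossing to fru^M, recombining third-chromosome transgenes with it where needed. The fru^M/fru^4-40 daughters will provide the test of sufficiency.

2. Controls will be females lacking fru^M and males that are +/+, +/fru^4-40 or fru^M/fru^4-40, so that effects of the alleles themselves are visible. We will test necessity with fru^F/fru^4-40 males.

3. Any fru^M/+ females will form their own group. We expect fewer than the male complement of about five to six cells per hemibrain, and will measure the gap in a pilot.

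4. If labeling needs narrowing, we will use Otd-nls:FLPo. The fru^FLP knock-in is hypomorphic and would alter the genotype under test. Cells will be identified by their projections and FruM staining.

5. Counts will be compared across complete genotypes by ANOVA with Tukey's test. Faint cells will be recorded, because a neuron can lose its label and still be present.

6. We will trace the neurons, register them to a standard brain and compare the volumes of their main projections.

If the female count recovers over the deficiency, we will attribute the heterozygote shortfall to the allele combination. If it stays low, a contribution from doublesex becomes more plausible. Our conclusions will cover the anatomy of this class alone, since other populations and behavior need their own tests.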